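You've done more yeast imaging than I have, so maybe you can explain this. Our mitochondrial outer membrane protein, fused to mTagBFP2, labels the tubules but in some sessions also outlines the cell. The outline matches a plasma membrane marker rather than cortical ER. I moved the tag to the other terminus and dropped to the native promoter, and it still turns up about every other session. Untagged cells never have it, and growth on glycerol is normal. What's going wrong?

My best bet is mTagBFP2 itself. In budding yeast, it can give internal organelle proteins an extra plasma membrane signal that comes and goes between sessions, for reasons that aren't known. Both your construct changes kept the fluorophore, untagged cells only exclude autofluorescence, and normal glycerol growth doesn't rule out a mislocalized pool.

Replace it with GFP, keeping the promoter, linker, terminus and copy number unchanged. Image both versions side by side on at least three days, scoring the fraction of outlined cells each day. If only the blue version shows outlines, treat them as a probable tag artifact and continue with GFP. The tubule signal is probably still usable, but confirm it with a mitochondrial marker.

While you build the strain, check two other causes:

- The cells may be stressed. Dense cultures, water washes and waiting under a coverslip can deplete nutrients or oxygen and alter protein localization. Use cells at an OD600 of 0.3 to 0.6, kept in their own medium in an open concanavalin A-coated dish.
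- The membrane marker may be leaking into the blue channel, if it's present in the affected sessions and absent from your untagged control. Image a marker-only strain, and acquire sequentially with a narrow blue emission filter.

To test these, split one culture carrying only the fusion between an open dish and your usual slide, then image fresh fields at 0, 10 and 30 minutes with fixed settings. Include a dense culture and untagged cells. An outline that develops on the slide implicates mounting, one confined to dense cells implicates growth state, and one needing the marker indicates bleed-through.

If it persists with both tags, check the untagged protein by immunofluorescence before calling it a real second location.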